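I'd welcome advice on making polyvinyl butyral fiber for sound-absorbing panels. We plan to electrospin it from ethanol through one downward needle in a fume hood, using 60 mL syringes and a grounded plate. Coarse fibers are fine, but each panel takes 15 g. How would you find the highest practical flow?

Flow controls two things at once: how much liquid must dry in flight, and how long it lingers at the outlet. When raising one setting brings both a penalty and a benefit, performance can dip and then recover, so the first failure need not be the limit.

Your ethanol solution may crust at the needle at modest flows, and quitting there could sacrifice most of your output. Ethyl cellulose in aqueous ethanol passes through an unstable range and then spins steadily at 100–150 mL/h, its cone drawn inside the needle, probably because tip drying cannot keep pace. It forms porous, bead-free microfibers, more regular than at 1 mL/h.

Whether your polymer follows suit needs testing. Try 1, 10, 30, 60, 100 and 150 mL/h for ten minutes apiece, watching for pump stalls and finishing the series even if the middle fails. Dry, weigh and image the deposits, then keep the fastest flow that reproducibly gives a steady jet and distinct, unbeaded fibers.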